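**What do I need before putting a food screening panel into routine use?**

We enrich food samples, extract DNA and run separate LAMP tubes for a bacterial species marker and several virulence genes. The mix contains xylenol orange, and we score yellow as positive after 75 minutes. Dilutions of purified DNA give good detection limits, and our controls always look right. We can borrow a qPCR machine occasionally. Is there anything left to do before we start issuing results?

Most laboratories stop at purified DNA and good controls, but neither shows whether a weak reaction in food extract will change colour. Your dye needs the pH to fall from about 8.5 to below 6.7. A reaction can make product without getting that far, and this can affect just one primer set in a panel. **What matters most is checking every target in the actual food.**

1. Spike target-free food with tenfold dilutions from 1 to 10,000 CFU per portion, in replicate. Enrich and extract as usual.
2. Score the colour, run those same reactions on a gel, and test the same extracts by qPCR or buffered LAMP. Open tubes well away from your setup bench. A ladder without yellow means the readout failed. Detection by the independent assay alone suggests poorer amplification.
3. Flag any target that needs a larger inoculum to show by colour. Watch slow primer sets closely. A missing loop primer is a plausible contributor, though unproven.
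4. For flagged targets, try 90 minutes and titrate the dye over 0.03–0.12 mM on weak positives, which excess dye can mask. Neither change is guaranteed to help, so repeat the spiked series and recheck negative controls.
5. Calculate each target's sensitivity as samples positive by both colour and qPCR divided by all qPCR positives, with a confidence interval. With few positives, a nonsignificant difference does not show equivalence. Some misses may simply reflect qPCR's lower detection limit.

In routine work, whenever the species marker is positive, retest colour-negative targets that are flagged or not yet validated. Prefer qPCR or buffered LAMP, because a gel can expose hidden product but a blank lane is less conclusive. If you cannot retest, report "not detected by colour, unconfirmed".

Evidence on how large or common these gaps are is thin, so rely on your own spiked series. Targets that match the reference in your food need no routine confirmation.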